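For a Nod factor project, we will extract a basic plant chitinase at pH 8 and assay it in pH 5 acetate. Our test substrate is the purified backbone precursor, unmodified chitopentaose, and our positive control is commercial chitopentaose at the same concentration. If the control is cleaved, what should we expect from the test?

Letting one reaction vouch for another under shared conditions is risky when their requirements differ. With finished Nod factors, a chitinase can pass the oligomer control and still give a false negative. Cleavage may appear when it is extracted at pH 7.5, immediately given glycerol and neutralised, then assayed fresh at pH 7 with the imidazole simply diluted.

However, that discrepancy requires two different substrates. Your precursor lacks the acyl chain and other decorations, so it is the same molecule as your control. Any penalty from the buffer or handling falls equally on both.

Expect the same products at about the same rate, and run the pH 5 assay as planned.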